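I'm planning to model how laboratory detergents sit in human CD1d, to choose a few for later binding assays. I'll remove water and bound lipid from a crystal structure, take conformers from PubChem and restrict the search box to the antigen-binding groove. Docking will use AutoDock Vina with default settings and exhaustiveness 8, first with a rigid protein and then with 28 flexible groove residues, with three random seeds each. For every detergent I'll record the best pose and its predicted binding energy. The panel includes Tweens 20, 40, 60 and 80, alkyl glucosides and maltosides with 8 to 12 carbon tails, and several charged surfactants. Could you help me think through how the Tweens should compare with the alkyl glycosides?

The Tweens' 12 to 18 carbon tails should fill more of CD1d's hydrophobic channels than the glycosides' 8 to 12 carbon tails, so physically they could bind more tightly. Can Vina resolve that? Its errors of roughly 2 to 3 kcal/mol would matter less if they were shared, but these families differ in the very features that bias it. It rewards contact area and penalises rotatable bonds, and a full Tween has more than 60 of those, against roughly 10 to 20 for a glycoside. Exhaustiveness 8 cannot search that space adequately, and 28 flexible residues make it harder. Agreement between seeds would not remove the scoring bias. Tweens are also mixtures, and PubChem entries may be shortened representatives or lack 3D conformers.

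Expect plausible poses with tails buried and heads near the opening, but the Tweens may score no better, or worse, than the glycosides despite their longer tails. That order will not tell you which family binds more strongly, so take short- and long-tailed members of both into the binding assays.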